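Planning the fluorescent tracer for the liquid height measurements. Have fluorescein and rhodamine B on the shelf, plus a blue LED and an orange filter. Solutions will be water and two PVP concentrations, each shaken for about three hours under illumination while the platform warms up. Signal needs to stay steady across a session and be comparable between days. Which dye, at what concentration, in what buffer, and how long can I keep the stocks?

Use fluorescein at about 5 µM in 50 to 100 mM sodium phosphate, pH 8.0. It suits your blue LED and is much less sensitive to warming than rhodamine B, which loses roughly 2% of its signal per degree. Fluorescein's weaknesses are pH and photobleaching, and both are manageable.

1. Make a 5 mM stock, about 1.9 mg/mL of the disodium salt in water, and dilute it 1:1000. If you have the free acid, dissolve it with a little NaOH.
2. Keep the stock in the dark at 4 °C for up to about three months, or freeze aliquots for a year. Use one batch for the whole series.
3. Buffer all three liquids, including the water, and adjust the pH after the PVP has dissolved. PVP is often acidic, and fluorescence falls steeply below pH 7. Refrigerate these for a week or two at most, and add dye on the day.
4. Check the filter, since fluorescein emits near 515 nm and a deep orange one blocks much of that. If the image is dim, try 10 to 20 µM or a longpass filter around 515 to 530 nm.
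5. Let the LED stabilise for 15 minutes with the flask shielded, then expose the liquid only while recording. Exclude room light and lock exposure, gain and white balance.
6. Image a piece of fluorescent plastic in a fixed position each session to correct for lamp drift. Normalise each liquid separately, as PVP can change the dye's brightness.

Before starting, run one three-hour trial with the highest PVP concentration against a foil-wrapped control. If the lit sample loses more than about 5%, dim the LED or replace the liquid hourly. Defining the edge at half the local bulk intensity makes heights fairly tolerant of any remaining fading.

Log the liquid temperature and prewarm the platform if you can, because warming lowers PVP viscosity and can change the real height.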